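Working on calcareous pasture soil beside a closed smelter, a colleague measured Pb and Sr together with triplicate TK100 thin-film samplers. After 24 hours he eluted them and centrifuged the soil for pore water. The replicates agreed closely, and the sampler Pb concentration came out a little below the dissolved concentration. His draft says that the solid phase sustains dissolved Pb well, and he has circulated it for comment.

The claim needs a Chelex measurement before it can stand. TK100 is an acidic exchanger whose released protons appear to strip Pb from nearby particles. Even calcareous soil can read about three times higher than with Chelex, and weakly buffered soil about ten times. Limited resupply could therefore produce his plausible ratio. Staying below 1 does not clear it, and all three replicates would share the bias.

He should repeat the deployment with both resins at the same moisture, temperature and duration. For each, he should convert eluate concentration ce to mass with M = ce(Vlayer + Veluate)/fe, using the matching recovery fe. Then R = MΔg/(DAt × csolution), with diffusion thickness Δg, diffusion coefficient D, exposed area A and duration t. If Chelex gives around 0.2, the draft should say that resupply is limited.

Without a repeat, he can report only an upper bound. Simply dividing by three is unsafe because the excess depends on the soil. Measuring acid buffering and pH at and away from the sampler would test the still unconfirmed mechanism. TK100 remains suitable for his Sr and isotope measurements.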